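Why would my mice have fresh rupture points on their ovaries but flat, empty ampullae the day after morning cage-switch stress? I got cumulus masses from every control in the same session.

They most likely ovulated early, and the eggs have moved beyond the ampulla. Acute stress on proestrous morning seems to do this in some mice, but the trigger is unknown, so don't assume an early LH surge. Your controls make poor technique less likely.

1. Search both oviducts completely before scoring ovulation as absent. Tease them open with fine needles or flush from the infundibulum with about 0.1 mL of M2, then flush the uterus separately. Teasing lets you record egg position as well as number. Bare eggs farther down support early ovulation or faster transport.
2. Check the bursa and infundibulum, ideally before teasing or flushing. Cumulus masses there suggest delayed ovulation still underway, or failed pickup.
3. If both searches find nothing, section the ovaries. Fresh corpora lutea support ovulation with missed eggs. Trapped oocytes would suggest that the apparent rupture points were hemorrhagic or luteinized follicles.

Next time, collect stressed and control subgroups late that evening and around dawn. Eggs appearing sooner in stressed mice would distinguish early ovulation from fast transport.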